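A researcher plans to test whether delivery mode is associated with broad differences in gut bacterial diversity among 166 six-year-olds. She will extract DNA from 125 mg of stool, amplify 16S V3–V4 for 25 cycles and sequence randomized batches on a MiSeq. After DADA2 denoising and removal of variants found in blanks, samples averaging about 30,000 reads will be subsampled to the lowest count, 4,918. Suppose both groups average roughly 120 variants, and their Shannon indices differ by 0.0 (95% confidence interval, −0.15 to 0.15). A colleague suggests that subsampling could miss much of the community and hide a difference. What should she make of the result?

Let's start with where rarefaction comes from. Ecologists developed it to compare collections of animals of unequal size. For a small subsample to represent diversity well, we need most individuals to belong to types common enough to be drawn. That can fail in something like soil, with thousands of rare variants. Children's stool, with roughly 120 observed variants and most reads usually in a few dozen, fits the requirement well.

Now we can size up the colleague's concern. At 4,918 reads, a variant making up 0.1% of the community is expected about five times and is detected over 99% of the time. One at 0.01% is detected only about 40% of the time. So we do lose some rare variants, and richness will be somewhat lower than at 30,000 reads.

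But Shannon diversity gives those variants little weight. We can roughly estimate its downward bias as the number of variants divided by twice the read count, which is 120 over 9,836, or about 0.012 in natural-log units. Even if the true richness were double, we would lose only a few hundredths. And to hide a difference, the bias must differ between groups sampled to the same depth. Concealing 0.15 would require one group to carry a large extra tail of very rare organisms, which should also have raised its observed variant count. We see no sign of that.

So she should take the result as good evidence against a large association between delivery mode and Shannon diversity in these six-year-olds. With natural logs, the interval limits the difference to about 15% in the effective number of variants. Subsampling is very unlikely to explain the null, and recalculating at full depth should barely move it. Smaller differences, very rare taxa and differences in which organisms are present remain separate questions.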